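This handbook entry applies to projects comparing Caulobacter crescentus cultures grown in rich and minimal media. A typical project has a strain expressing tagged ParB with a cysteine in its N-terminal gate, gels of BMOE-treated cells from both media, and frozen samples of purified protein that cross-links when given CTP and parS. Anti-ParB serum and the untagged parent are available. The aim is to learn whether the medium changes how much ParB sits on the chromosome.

Measure association directly, because cross-linking reports only current conformation. In Bacillus subtilis, normal ParB is strongly enriched near parS yet barely cross-links at its gate, apparently because much of it has reopened. Caulobacter ParB needs its own test, given in step 6.

1. Keep hydrolysis-proficient ParB. Blocking hydrolysis strengthens the B. subtilis dimer, but those clamps close largely without parS and spread differently, so the signal overstates loading.
2. Fix both cultures with formaldehyde, shear the chromatin, save an input sample and immunoprecipitate with anti-ParB serum. Use the untagged parent, since tags can reduce enrichment.
3. Run qPCR at the parS sites, their flanks and a distant locus. With efficient primers, percent recovery is 100 × f × 2^(Ct input − Ct IP), where f is the amount of input relative to the amount immunoprecipitated. This is the primary measurement.
4. Establish background. A strain lacking parS is the preferred baseline, but Caulobacter needs its partition system to live, so use the distant locus and preimmune serum and state that limitation.
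5. For totals, integrate background-subtracted ChIP-seq signal across each entire enriched region, ideally with a spike-in. Draw windows from the observed profiles, because peak height confounds amount with spreading. Report relative occupancy, and check it against the fraction of fluorescent ParB in foci.
6. If conformation also matters, first compare normal ParB with a control that cannot load at parS. Treat chilled cells carrying ParB-HaloTag with 0.5 mM BMOE for 15 minutes on ice, quench, label and run SDS-PAGE. Divide all dimer bands by total ParB, counting internally cross-linked protein as monomer. Examine intermediate conditions only if the extremes separate.
7. Include a C-terminal cysteine reporter equivalent to B. subtilis E279C. If it cross-links while the gate does not, the chemistry worked, and an open gate is the likely explanation.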